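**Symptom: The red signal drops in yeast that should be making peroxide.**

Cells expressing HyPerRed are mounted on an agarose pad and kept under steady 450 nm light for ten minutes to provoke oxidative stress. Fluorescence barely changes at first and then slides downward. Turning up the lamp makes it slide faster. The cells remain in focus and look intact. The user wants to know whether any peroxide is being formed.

**Likely cause:** Blue light is bleaching the sensor. Peroxide can brighten HyPerRed only about twofold, whereas bleaching losses keep growing. About two flat minutes followed by a decline, steeper under stronger light, is fully compatible with rising peroxide. The flat stretch may reflect the two effects briefly cancelling.

**Remedy:** Repeat the recording at every lamp setting with the peroxide-insensitive C199S variant, changing nothing else. Normalize each cell's median fluorescence to its own value before illumination. Divide each normalized sensor value by the average normalized C199S value for the same moment and lamp setting. Peroxide makes the sensor fade less than the control, which lifts this ratio above 1. Avoid detrending the sensor with a fit to its own trace, since that removes real signal too.

**Confirmation:** With illumination kept minimal, added peroxide should brighten the active sensor alone.

**Cautions:** The ratio is relative and assumes equal bleaching of the two probes. The timing is not well established across microscopes, so measure yours. Dim light, intermittent light or a large peroxide dose may let raw fluorescence rise.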